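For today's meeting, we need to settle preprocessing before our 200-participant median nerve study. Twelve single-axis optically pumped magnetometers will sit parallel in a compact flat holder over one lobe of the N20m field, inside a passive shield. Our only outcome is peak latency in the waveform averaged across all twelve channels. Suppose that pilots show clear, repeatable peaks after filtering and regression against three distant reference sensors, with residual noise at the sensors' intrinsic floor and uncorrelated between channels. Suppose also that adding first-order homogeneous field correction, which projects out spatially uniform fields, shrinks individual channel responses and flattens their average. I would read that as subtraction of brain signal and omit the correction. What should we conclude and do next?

Start with what the correction does to this particular array. All twelve sensors point the same way, so a uniform field gives the same reading in each. Projecting it out amounts to subtracting the channel mean at every instant. Your outcome is that very mean, so it must become zero, apart from small calibration differences.

Over one lobe, the N20m has the same sign across channels, and much of it would indeed be removed. But an artefact would vanish from the average just as completely. The flattening therefore says nothing about where the peak comes from, and we have to judge that from the other evidence.

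Could the peak be room interference that the correction rightly removes? Distant sources should also reach the references, and anything unrelated to stimulus timing should average away. Appreciable leftover interference would also correlate the channels, whereas your residuals are uncorrelated and at the intrinsic floor. There seems to be no shared background noise left to remove.

What about the stimulator? Its field is repeatable and might be poorly sampled by distant references, so the noise floor alone cannot exclude it. However, the pulse normally lasts a fraction of a millisecond, while the cortical response is known to arrive about twenty milliseconds later. Filter ringing or sensor recovery could stretch the artefact, but would normally appear as a disturbance decaying from time zero. That fits poorly with a clear, separate N20m peak. Movement from the thumb twitch should be slower and mostly later.

Could we keep the correction and analyse individual channels instead? We would be changing the outcome and discarding much of the signal while retaining nearly all the independent sensor noise, which should make latency less precise.

The cancellation is mathematically certain, and I am fairly confident from the pilots that what it removes is brain signal. Tell the meeting that you will omit homogeneous field correction, fix the pipeline as filtering plus reference regression, and start the study.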